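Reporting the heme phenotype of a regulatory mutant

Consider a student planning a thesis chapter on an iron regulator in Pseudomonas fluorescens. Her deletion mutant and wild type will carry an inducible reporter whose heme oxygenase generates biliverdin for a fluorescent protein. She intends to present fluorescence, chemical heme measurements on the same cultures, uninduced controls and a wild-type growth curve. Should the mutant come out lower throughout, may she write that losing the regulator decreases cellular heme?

Those results would support a narrower statement, that the mutant has less heme when both strains carry the reporter. The distinction can change the sign of the conclusion. In the related species P. aeruginosa, the ΔphuUV transporter mutant is poorer in heme than wild type in the presence of an oxygenase reporter and richer in its absence. The deficit is chemically real, needs no inducer, and coexists with normal wild-type growth. A P. fluorescens regulator mutant need not follow suit, but none of the student's controls would reveal it if it did. Even her uninduced cultures should be expected to contain oxygenase, because inducible promoters leak.

The chapter therefore needs cells without the reporter. First, she should introduce the empty vector into both genotypes. These strains are grown alongside induced and uninduced reporter strains, giving six groups of roughly four biological replicates each. Medium, including its iron content, must be matched, as must heme supply and harvest time.

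Second, every group receives the same chemical assay. A convenient one is to heat washed cells in oxalic acid, which removes iron from heme and leaves a fluorescent porphyrin. The signal from an unheated portion is subtracted, and the result is expressed per unit biomass. Pyridine hemochrome offers an additional measurement, although it sometimes points the opposite way. Such a conflict leaves the direction of the phenotype open, and both results should be shown.

Third, she calculates mutant heme divided by wild-type heme for the empty-vector, uninduced and induced conditions, and presents the ratios together. Agreement across all three justifies using the reporter for this mutant under these conditions, with any further mutant needing its own comparison. A clear shift or reversal means that the reporter data belong in the chapter as a description of reporter-bearing cells.

She should write that losing the regulator decreases heme only if the empty-vector ratio is convincingly below one.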